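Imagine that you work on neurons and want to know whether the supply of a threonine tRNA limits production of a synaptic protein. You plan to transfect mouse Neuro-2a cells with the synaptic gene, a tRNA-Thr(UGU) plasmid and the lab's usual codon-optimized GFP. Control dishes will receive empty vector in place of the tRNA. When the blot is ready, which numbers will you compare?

Measure the synaptic protein and GFP separately against total protein, and compare each with its own empty-vector level. Average independent transfections to even out delivery, which loading cannot correct.

You may be itching to divide by GFP. But in transiently transfected HEK293 cells, this tRNA increases codon-optimized GFP, which scarcely contains the matching codon. Divide by something that rises and you erase part of your effect, potentially all of it.

How does it happen? Perhaps the tRNA also reads the reporter's ACC codons, or perhaps translation increases generally. Both are only possibilities, and your choice of denominator is the same either way.

We cannot assume that Neuro-2a cells behave like HEK293, so check. Leave out the synaptic gene, pair GFP with your highest tRNA dose or equal empty vector, and compare GFP per total protein over independent repeats. Unless GFP proves indifferent to both the tRNA and your target, keep it on the graph as a result and divide by total protein.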